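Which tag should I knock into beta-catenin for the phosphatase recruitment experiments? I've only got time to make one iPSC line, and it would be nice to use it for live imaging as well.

I'd use HaloTag, provided it passes the pilot below. It gives you a covalent handle for recruitment and bright, stable live imaging from one knock-in, and you can also use it for pulse-chase measurements of beta-catenin turnover. The phosphatase can then be introduced as an FKBP12(F36V) fusion and recruited with a bifunctional ligand.

Put it at the N terminus with a flexible linker of about 15 residues. Endogenous beta-catenin tolerates N-terminal fluorescent fusions in human iPSCs, and this places the phosphatase near the S33, S37, T41 and S45 cluster, assuming those are your targets. It also leaves the C-terminal PDZ-binding motif free. I'd consider the C terminus mainly if you're after a site such as S675.

Use Cas9 RNP cutting near the start codon and a donor with 500 to 800 bp arms and a disrupted guide site. A heterozygous clone is usually enough, and the untagged protein provides an internal control on blots. Sequence both alleles, check karyotype and pluripotency, and bank two or three clones. The fusion should sit at junctions and accumulate in nuclei after a few hours with 3 to 6 µM CHIR99021.

The main catch is that dye and recruiter compete for the same site, so any molecule you label can't be recruited. To measure the response, use phospho-specific and total beta-catenin antibodies or a Wnt reporter. For imaging alone, start with 100 to 200 nM JF646 Halo ligand for 30 minutes.

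If you need to watch the recruited molecules themselves, choose FKBP12(F36V) plus mEGFP as a single cassette and put Halo or bromoTAG on the phosphatase. It's only slightly larger, and fluorescence is independent of recruitment. GFP alone, with an inducible nanobody-phosphatase fusion, is the better choice if you can't obtain the compound.

Before committing, spend a week testing the fusion and recruiter at low expression in 293T cells, so you discover any geometry problem while the donor is still easy to change. Halo-FKBP recruiters can also deplete some Halo-tagged targets without dephosphorylating them, which looks like success on a phospho blot. Beta-catenin may be unaffected, so run a dose series with active phosphatase, dead phosphatase and FKBP alone. You want a lower phospho-to-total ratio that requires both compound and active enzyme. If the total fusion fades in all three, switch to the FKBP12(F36V)-mEGFP cassette and repeat the pilot with a bromoTAG phosphatase and the non-covalent bridge BDPIC.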